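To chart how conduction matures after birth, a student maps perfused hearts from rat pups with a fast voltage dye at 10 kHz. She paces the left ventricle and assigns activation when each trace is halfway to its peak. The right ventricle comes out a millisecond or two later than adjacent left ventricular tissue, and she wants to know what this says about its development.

Model the fluorescence as F = W + S, where W comes from the thin right wall and S from deeper tissue, probably septum. If S rises later and slowly, it lifts the peak and postpones the halfway crossing. Yet dF/dt = dW/dt + dS/dt still peaks near the wall's activation, because dS/dt is small.

So look for fast-then-slow upstrokes, and retime every trace at its smoothed derivative's peak. In mice, this roughly halves an error of about 2 ms. That estimate is tentative and may differ in pups, so confirm with electrograms before invoking development.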